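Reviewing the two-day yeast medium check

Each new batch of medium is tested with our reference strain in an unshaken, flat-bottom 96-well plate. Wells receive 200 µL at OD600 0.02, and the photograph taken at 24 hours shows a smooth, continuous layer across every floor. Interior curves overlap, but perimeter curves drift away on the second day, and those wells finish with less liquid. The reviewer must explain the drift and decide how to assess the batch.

1. Check the inoculum and photograph first. Static yeast replicates can disagree when a very thin start, around 0.001 or below, leaves separate microcolonies that the beam samples unevenly. Mounds and hollow centers also distort readings. These wells started at 0.02 and formed even lawns, so cell distribution does not explain the drift.
2. Treat the drift as evaporation. It appears late, affects the most exposed wells and comes with visible loss of liquid.
3. Set aside the whole perimeter and record why. Excluding wells by position avoids picking curves according to whether you like their shape.
4. Assess the batch from the interior wells. Subtract blanks, then compare growth rate and final OD with those for an accepted batch under the same conditions, since both depend on the plate and reader.
5. On future plates, fill the outer wells with sterile water and keep the lid on. This slows drying of the cultures inside.
6. Keep the present density and volume. They already give uniform coverage, and extra cells would do nothing to prevent water loss.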